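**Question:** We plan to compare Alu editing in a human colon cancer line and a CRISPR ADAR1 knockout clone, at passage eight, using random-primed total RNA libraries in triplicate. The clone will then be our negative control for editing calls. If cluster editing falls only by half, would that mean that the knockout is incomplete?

**Best answer:** You'd be judging whether one route is blocked by watching an outcome that may have two. When the other stays open, a perfect block looks leaky. Some membrane pumps, for instance, normally reopen after splitting ATP, yet mutants unable to split it reopen just as quickly by reversing their closure.

Your alternative route is ADAR2, acting on the introns in total RNA. You could credit its work to leftover ADAR1 and throw away a good clone.

Even a complete ADAR1 knockout can keep nearly half its clustered Alu editing, spread over most edited transcripts. Not every lab finds that much, so test your line. Confirm ADAR1 loss by genotyping and immunoblot, then delete ADAR2 in the same clone and recount the same regions. If ADAR2 is responsible, the signal should drop to background. Make that double knockout your negative control, requiring at least an 85% fall from wild type, and keep the single for measuring dependence on ADAR1.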